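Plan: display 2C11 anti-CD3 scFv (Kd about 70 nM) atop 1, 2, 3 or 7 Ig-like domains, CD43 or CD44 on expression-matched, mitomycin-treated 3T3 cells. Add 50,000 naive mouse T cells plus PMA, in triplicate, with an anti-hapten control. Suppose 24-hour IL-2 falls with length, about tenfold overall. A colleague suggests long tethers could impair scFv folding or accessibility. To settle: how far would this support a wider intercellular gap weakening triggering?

Let's start with what could change besides length. Matching expression doesn't guarantee matching functional scFv, so could long tethers spoil binding? To explain our result, they would need to cause a substantial, graded loss of active sites. But the scFv folds as its own domain, with the same sequence at the tip of every construct. Raising it above the glycocalyx should, if anything, improve access. One bad junction is plausible, but progressive misfolding across Ig stalks and the structurally unrelated CD43 and CD44 is unlikely. Soluble CD3εγ staining or a conjugate assay would confirm this cheaply.

Next, does a longer tether really mean a wider gap? Stalks bend and tilt, and CD43 and CD44 bring charge and glycans, so we shouldn't treat their lengths as exact spacings. Still, at roughly 4 nm per Ig domain, going from one to seven adds up to about 24 nm to a contact normally around 15 nm wide. Even partial extension would matter.

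So we can take a graded tenfold fall, with a silent anti-hapten control, as good evidence that elongating the ligand weakens triggering, with a wider gap the likeliest explanation. The Ig series carries most weight. We haven't measured the gap itself, or distinguished poorer CD45 exclusion from altered force transmission.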